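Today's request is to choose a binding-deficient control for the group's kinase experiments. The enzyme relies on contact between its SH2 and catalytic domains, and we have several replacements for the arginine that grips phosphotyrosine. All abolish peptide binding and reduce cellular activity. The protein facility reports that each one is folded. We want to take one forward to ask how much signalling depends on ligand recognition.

A domain can pass every folding test while a small patch of its surface has changed. If that patch activates the kinase, I would be blaming ligand recognition for activity lost through the interface. The facility's report therefore can't make this choice for me.

Amide chemical shifts do sense local surroundings. I'll request assigned ¹H-¹⁵N HSQC spectra of the ¹⁵N-labelled wild-type domain and each candidate, all unliganded, with concentration, temperature, salt and pH held constant. Good dispersion would only confirm folding again. What I want is each residue's displacement from wild type, Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Peaks that hardly move set my baseline, and I'll place those about two standard deviations above it, along with any that vanish, on the active-state structure.

I'll choose a candidate whose changes stay within the pocket and spare the interdomain contact. There is too little evidence to predict which will, and some shifts may merely reflect altered charge. If none qualifies, I'll treat them all as ambiguous and ask whether ligand stimulates the purified wild-type kinase.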